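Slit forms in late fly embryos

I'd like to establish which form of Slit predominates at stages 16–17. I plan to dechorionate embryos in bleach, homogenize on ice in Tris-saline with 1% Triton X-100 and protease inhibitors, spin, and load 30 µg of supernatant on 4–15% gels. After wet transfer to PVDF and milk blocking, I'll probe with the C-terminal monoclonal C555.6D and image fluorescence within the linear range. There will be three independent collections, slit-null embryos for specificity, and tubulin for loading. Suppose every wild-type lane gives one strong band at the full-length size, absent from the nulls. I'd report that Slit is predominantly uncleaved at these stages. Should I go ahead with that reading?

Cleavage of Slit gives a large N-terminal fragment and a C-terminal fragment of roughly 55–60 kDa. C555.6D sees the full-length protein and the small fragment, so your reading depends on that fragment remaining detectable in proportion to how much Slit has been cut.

Would that fragment reach the gel at all? Slit is secreted and binds extracellular matrix, much of which stays insoluble in cold Triton, and you load only the supernatant. A cleaved piece need not extract like its parent. If Slit-C stays in the pellet while some full-length protein dissolves, extensively cleaved Slit could give exactly your single band. Nulls establish identity, tubulin reports soluble loading, and all three collections would repeat the same loss.

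This is a risk rather than a certainty. Detection of the fragment differs between labs for unknown reasons, as does its apparent size, so inspect the blot near 40 and 80 kDa too.

I would hold off on "predominantly uncleaved" and make two additions. Probe with an N-terminal antibody validated on your nulls, since a band near 150 kDa shows cleavage even when its partner is missing. Also extract the pellet in hot SDS and run it beside the supernatant at equal embryo equivalents, using both antibodies. Until recovery is tested, the missing band says nothing firm about the extent of cleavage.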